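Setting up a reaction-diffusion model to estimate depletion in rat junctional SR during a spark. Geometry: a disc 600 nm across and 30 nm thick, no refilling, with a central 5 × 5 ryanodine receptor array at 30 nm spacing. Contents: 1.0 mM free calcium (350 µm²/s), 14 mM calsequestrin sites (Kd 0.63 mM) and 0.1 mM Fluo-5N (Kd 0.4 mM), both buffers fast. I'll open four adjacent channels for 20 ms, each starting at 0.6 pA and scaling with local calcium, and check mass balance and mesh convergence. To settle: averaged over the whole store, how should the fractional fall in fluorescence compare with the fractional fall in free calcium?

The comparison depends first on dye saturation. With fast binding, fluorescence follows c/(c + 0.4), where c is free calcium in mM, so Fluo-5N starts 71% occupied. For a uniform store and negligible fluorescence from unbound dye, the fractional fluorescence fall equals the fractional calcium fall multiplied by 0.4/(0.4 + c), using the final concentration. Dividing by resting fluorescence cancels dye concentration and brightness, but not this nonlinearity. A 50% calcium fall gives only a 22% fluorescence fall.

The disc holds about 8.5 × 10⁻¹⁸ litres and 9.7 mM total calcium, or roughly 49,000 ions. The initial 2.4 pA removes about 7,500 ions per millisecond, so depletion will be deep. Allowing for buffering and declining current, a well-mixed estimate leaves roughly 0.08 mM free calcium at 20 ms.

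Opening four adjacent channels could create a local depression that restricts release. Diffusion at 350 µm²/s through a 30 nm layer gives a rough concentration deficit at the cluster of 20 to 30% relative to the store mean. This raises the final mean to roughly 0.12 mM. Spreading the channels across the array would recover only part of that difference, so their positions have a modest effect on the result.

Spatial averaging also matters because the resting store is uniform and the depleted store is not. The concave binding curve makes mean fluorescence slightly lower than fluorescence calculated from mean calcium. Closing the gap this way would require large regions to be nearly empty while others remained nearly full. Here the depression occupies only a small central area.

The fractional fall in fluorescence should therefore be smaller than that in free calcium. Rough values at 20 ms are 65 to 70% for fluorescence and 85 to 90% for free calcium, with greater proportional understatement early in release. The proposed channel arrangement is adequate for this comparison.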